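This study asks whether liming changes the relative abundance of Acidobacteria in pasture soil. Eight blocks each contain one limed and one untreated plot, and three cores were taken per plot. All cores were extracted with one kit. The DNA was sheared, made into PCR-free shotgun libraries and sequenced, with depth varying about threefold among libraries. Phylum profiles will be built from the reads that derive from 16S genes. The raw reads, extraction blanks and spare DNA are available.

A hasty comparison of raw counts would mistake deeper sequencing for greater abundance, and treating the 48 cores as independent would overstate precision. We will therefore compare proportions within the eight blocks.

When 16S profiles come from amplicons, there is a further concern. Templates compete during PCR, and even a phylum with poor predicted primer coverage can be inflated, so read shares need checking in both directions against group-specific qPCR. These libraries, however, were made from sheared DNA without PCR. No 16S primer selected or amplified their templates, so primer scoring and qPCR checks of primer bias are unnecessary. The standard analysis applies.

1. We will trim adapters and low-quality bases with identical settings for every library, and inspect the blanks for contamination.

2. We will identify 16S fragments and classify them against one current database release, counting each read pair once. Chloroplast, mitochondrial and archaeal assignments will be removed.

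3. For each core, we will divide Acidobacteria fragments by all bacterial 16S fragments. We will also report the total count and the fraction unassigned at phylum level.

4. We will average the three core proportions in each plot, then subtract the untreated value from the limed value in each block.

5. We will plot the eight differences to check for outliers and strong skew. We will report their mean with a 95% confidence interval, calculated as the mean ± 2.365 × s/√8, where s is their standard deviation, together with a paired t-test.

6. Other phyla will be analysed in the same way as exploratory outcomes, with Benjamini–Hochberg adjustment.

The estimate will be read directly as the effect of liming on the Acidobacteria share of bacterial 16S gene copies in the extracted DNA.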